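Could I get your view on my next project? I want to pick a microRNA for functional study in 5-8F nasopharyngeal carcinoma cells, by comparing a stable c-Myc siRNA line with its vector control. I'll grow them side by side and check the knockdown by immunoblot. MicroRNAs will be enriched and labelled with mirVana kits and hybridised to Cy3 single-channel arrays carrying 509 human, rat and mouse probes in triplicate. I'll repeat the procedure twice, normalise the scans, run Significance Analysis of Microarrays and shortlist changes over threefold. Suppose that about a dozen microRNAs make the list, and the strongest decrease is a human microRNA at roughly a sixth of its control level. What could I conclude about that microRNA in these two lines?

I picture the cells first. One with less c-Myc probably divides more slowly, so by harvest it may have more room and fresher medium than its control counterpart. Crowding can raise the levels of many microRNAs, which could make the knockdown look depleted. But for cultures grown side by side and harvested subconfluent, I'd expect modest, broad shifts, roughly twofold or less, rather than one species falling sixfold. During the few minutes of washing and collection, the knockdown persists and most mature microRNAs remain protected in Argonaute, with lifetimes of hours to days. They should still reflect the growing cell when lysis stops everything.

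Now I follow the microRNA through enrichment, labelling and hybridisation. It may be recovered or labelled less efficiently than other sequences, but it meets the same bias in both samples, so that largely cancels. On the slide, a close relative could bind its probe. An unchanged relative would compress the difference, although a falling one could leave me crediting the wrong family member. That matters only if this microRNA has near-identical relatives.

Finally, its signal is compared across separate slides. Could normalisation manufacture the drop, given that Myc affects many microRNAs? A scaling error approaching sixfold would require most of the detectable population to shift enormously together. That is implausible, and a list of only about a dozen large changes fits a mostly stable background. A smaller scaling error would alter the ratio without reversing it.

I would conclude that this microRNA really is substantially less abundant in the knockdown line than in its vector control, with sixfold as an approximate figure, and that it is a sensible candidate for functional study. I'd confirm its identity and the size of the change by specific RT-qPCR. Whether c-Myc regulates it directly, and whether it affects the cells' behaviour, are questions for that follow-up.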